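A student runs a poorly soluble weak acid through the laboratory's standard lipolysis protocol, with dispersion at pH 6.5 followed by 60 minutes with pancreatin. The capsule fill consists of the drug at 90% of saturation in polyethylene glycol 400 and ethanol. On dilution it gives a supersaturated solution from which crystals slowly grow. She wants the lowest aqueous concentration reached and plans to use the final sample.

Question 1. When can a final sample miss the minimum?

It can when digestion of a nearly saturated medium-chain formulation briefly drives drug into dense oil and precipitate, followed by partial recovery. Sampling just before enzyme and about 5 minutes afterwards then brackets the range.

Question 2. Does that apply here?

No. Her fill contains no lipid or other lipase substrate, so it cannot produce that digestion-driven dip.

Question 3. Which sample should she use?

She should use the 60-minute sample as planned, because continuing crystallisation lowers the concentration towards its solubility.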